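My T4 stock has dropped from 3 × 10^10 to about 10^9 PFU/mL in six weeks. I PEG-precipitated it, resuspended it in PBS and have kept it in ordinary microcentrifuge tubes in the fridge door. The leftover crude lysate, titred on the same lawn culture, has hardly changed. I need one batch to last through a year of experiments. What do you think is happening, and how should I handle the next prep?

Most likely your phage is sticking to the tubes or clumping, with some true inactivation on top. Purification removed the protein and divalent cations that protect it in lysate, residual PEG encourages aggregation, and the fridge door adds shaking and temperature swings. The stable lysate makes an assay problem unlikely.

For the next prep, I'd do the following:

- Precipitate clarified lysate with 10% PEG 8000 and 0.5 to 1 M NaCl overnight at 4 °C. Spin at about 10,000 × g for 20 minutes, then respin briefly and remove the last liquid.
- Let the pellet resuspend overnight in cold SM buffer (50 mM Tris-HCl at pH 7.5, 100 mM NaCl, 8 mM magnesium sulfate and 0.01% gelatin). Magnesium stabilises the particles, and gelatin limits surface losses. Avoid vortexing.
- Remove residual PEG with one gentle extraction in an equal volume of chloroform, then pass the aqueous phase through a 0.22 µm PES filter, titring before and after.
- Store aliquots at 10^10 PFU/mL or more in screw-cap glass or low-binding tubes, in a dark box on an inner fridge shelf. Make working dilutions fresh.
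- Keep single-use backups at −80 °C in 15 to 20% glycerol, and test one early because freezing can cost some titre.

To see what happened, dilute some old stock tenfold into SM, leave it cold overnight and titre it beside a fresh dilution. A rebound points to clumping. If there is none, split some fresh prep between PBS and SM, each in ordinary and low-binding tubes, and titre weekly for three weeks. A tube effect indicates adsorption, while loss in both PBS tubes implicates the buffer. Streak a drop of the old stock on LB too, to exclude contamination.

Titre the new batch monthly and before critical experiments. If your work tolerates broth and bacterial debris, simply use filtered lysate, which usually keeps well for over a year. Otherwise, keep that as your master and purify portions as needed.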